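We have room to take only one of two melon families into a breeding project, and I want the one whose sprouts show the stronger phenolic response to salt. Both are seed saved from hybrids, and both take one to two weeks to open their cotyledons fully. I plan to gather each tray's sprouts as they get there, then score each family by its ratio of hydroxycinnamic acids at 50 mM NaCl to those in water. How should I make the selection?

Calculate two ratios per family, one for early sprouts and one for late. Your single ratio could reward the family that salt delays most. Late melon sprouts carry about fourfold the hydroxycinnamic acids at the same stage, even unsalted, so a larger late share raises the score without any chemical response. The gap also varies with cultivar, so you cannot count on it cancelling out.

Grow replicate trays and take only fully expanded sprouts. At 20 °C with a 12-hour day, try days 6 and 14 for water and 7 and 16 for salt. Count, weigh and assay each pick on its own. This doubles the assays, and nobody should promise better selections yet, since it is untried against pooled scoring.

Fit family, salt, cohort and their interactions, with tray as a random effect. Put cohort shares and harvest days beside the ratios, so that delay appears as its own trait.

Choose the family with the clearly stronger response within cohorts. If responses are weak or the cohorts favor different families, make the selection on your other breeding criteria.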